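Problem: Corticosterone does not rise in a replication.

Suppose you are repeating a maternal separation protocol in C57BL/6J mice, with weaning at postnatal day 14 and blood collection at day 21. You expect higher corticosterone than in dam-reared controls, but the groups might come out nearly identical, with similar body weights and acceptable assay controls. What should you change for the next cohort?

The usual response is to add litters, but more animals cannot restore a rise that depends on a different food. Pups weaned onto moistened complete chow stay near control weight and corticosterone. Those given only recovery gel are lighter and have higher hormone levels.

Compare your weaning diet with the source protocol's, including product, formulation, amount, feeding window and chow access. To reproduce a gel result, match all five, set humane endpoints for underweight pups, and report the dependence on diet. If you stay with chow, discard the gel effect size and plan from your own chow data.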